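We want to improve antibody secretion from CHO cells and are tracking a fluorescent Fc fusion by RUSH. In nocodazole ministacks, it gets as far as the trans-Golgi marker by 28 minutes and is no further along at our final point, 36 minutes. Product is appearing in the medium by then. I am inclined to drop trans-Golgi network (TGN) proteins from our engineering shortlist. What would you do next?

Keep them listed, and lengthen the chase to at least an hour so that the ER empties. Your apparent stall could be newly arrived cis cargo averaged with product already gathering in the TGN. See whether the late signal reaches a TGN marker, and examine the 36-minute point by immuno-EM for two pools. Then blot a furin-cleavable version: mostly uncut protein in cells and only cut protein in medium supports passage, provided both imaging tests agree. This mainly HeLa-based picture has mixed support elsewhere, so check it in CHO before deciding.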